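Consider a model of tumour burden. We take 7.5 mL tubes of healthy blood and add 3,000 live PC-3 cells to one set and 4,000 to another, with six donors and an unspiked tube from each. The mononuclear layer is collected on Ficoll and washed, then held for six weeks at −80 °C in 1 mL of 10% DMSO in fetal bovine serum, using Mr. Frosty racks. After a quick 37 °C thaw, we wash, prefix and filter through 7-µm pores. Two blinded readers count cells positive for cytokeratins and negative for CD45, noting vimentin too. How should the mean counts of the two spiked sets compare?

Let's write each count as the number spiked, multiplied by the fraction recovered, plus background. We lose cells at the Ficoll interface, in the washes, during freezing and thawing, and at staining. Those losses could be substantial, but they cancel in the ratio provided that both sets lose the same fraction. So we need to ask whether an extra 1,000 cells changes anything besides the input.

Could the filter or the readers saturate? A PC-3 cell is roughly 15 to 20 µm across, so even 4,000 would cover only about one square millimetre of a membrane that typically offers tens. Both sets also contain millions of mononuclear cells, which dominate the pellet and the conditions in the freezing vial. The extra tumour cells should make almost no difference to clogging, overlap or handling losses.

What about storage and marker loss? Six weeks at −80 °C may cost us some cells, and PC-3 cells with weak cytokeratin staining may go uncounted even when vimentin is visible. But we have the same line, medium, cooling and storage time in both sets, so each cell faces the same odds. To erase the difference, fractional recovery would have to be a quarter lower in the 4,000-cell set, and nothing here suggests that. Background wouldn't cancel in a ratio, but healthy blood should give few or no cytokeratin-positive, CD45-negative cells, which our unspiked tubes will check.

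We should therefore expect the 4,000-cell set to average about 1.33 times the count of the 3,000-cell set, with both below their inputs. Purely as an illustration, 60% recovery would give us 2,400 and 1,800 cells. The absolute recovery has to be measured, but the difference of roughly one third should survive the processing.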